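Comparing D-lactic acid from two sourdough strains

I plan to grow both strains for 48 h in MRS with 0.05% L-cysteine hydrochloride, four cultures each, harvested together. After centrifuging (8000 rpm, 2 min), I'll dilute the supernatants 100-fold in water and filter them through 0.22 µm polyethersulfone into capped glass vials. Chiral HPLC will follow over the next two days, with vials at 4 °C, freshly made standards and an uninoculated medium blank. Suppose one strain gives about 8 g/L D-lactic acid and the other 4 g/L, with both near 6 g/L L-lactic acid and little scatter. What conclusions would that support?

If this comparison proved wrong despite good standards and a clean blank, the unseen step would be the wait in the vials, since neither control contains anything made by the bacteria. Surviving cells could consume or produce lactate, or released racemase could interconvert the isomers.

Creating this difference would require, for example, the loss of half of one strain's D-lactate while its L-lactate stayed unchanged. Centrifugation and 0.22 µm filtration remove essentially all cells, and any free enzyme is diluted 100-fold and chilled. Racemisation would also conserve total lactate, so it could not explain totals of 14 and 10 g/L. Lactate itself is stable for two days under these conditions, and capping limits evaporation. A meaningful storage effect is therefore very unlikely, and reinjecting an early vial at the end would readily confirm this.

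The results would support the conclusion that both strains produce both isomers, and that the first accumulates about twice as much D-lactic acid in this medium by 48 hours, with similar L-lactic acid. Its total is about 40% higher, and its D share is about 57% against 40%. These are culture concentrations, so they do not establish greater production per cell or the same ranking in dough.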